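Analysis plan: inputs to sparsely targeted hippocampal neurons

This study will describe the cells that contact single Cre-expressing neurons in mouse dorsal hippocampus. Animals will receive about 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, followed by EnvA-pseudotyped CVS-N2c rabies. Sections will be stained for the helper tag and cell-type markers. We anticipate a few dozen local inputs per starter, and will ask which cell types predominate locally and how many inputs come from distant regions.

Absence of the helper tag will not be sufficient to identify a local input. Under these conditions, rabies labels up to about 20 cells near the injection in brains without Cre, and those cells have no clear tag staining. Low-level TVA leak is the suspected cause, but the analysis does not depend on it.

Controls. We will first prepare a few no-Cre animals with the experimental virus lots and doses. Their survival time will equal that of the experimental animals, because labelling in Cre-injected brains rises with time after rabies injection.

Counting. All brains will be stained and scored alike, with local and distant cells recorded separately. The highest local count in any control will be M.

Threshold. A brain with a local total of M or fewer will be reported as indistinguishable from background and will support no local conclusion.

Test of local claims. For other brains, let T be the local total and C the count of the cell type on which a claim rests. We will calculate (C − M) / (T − M), which assumes that all the background belongs to that type. If C is no greater than M, the claim fails. For illustration, C = 34, T = 46 and M = 14 would reduce a share of 74% to 20 of 32, about 63%, preserving a majority. Adjusted shares will appear beside raw ones solely as a robustness check, since their accuracy as connectivity estimates is unestablished.

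Distant regions. Medial entorhinal cortex remains free of this background and will be counted without correction. Every other region will be checked in the controls. Distant cells in experimental brains will be examined for the tag, because some AAV serotypes infect through axons and could produce remote starters.

Decision. Negligible control counts will permit ordinary counting, and distant control labelling will require background control in those regions too. If substantial labelling is only local, we will leave distant counts unchanged and retain only the local conclusions that survive subtracting M.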